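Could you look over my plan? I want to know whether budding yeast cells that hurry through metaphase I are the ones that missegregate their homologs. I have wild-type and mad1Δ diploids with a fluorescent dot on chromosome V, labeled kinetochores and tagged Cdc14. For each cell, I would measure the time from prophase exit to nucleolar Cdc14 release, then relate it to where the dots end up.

Your mad1Δ cells, like mad2Δ but unlike mad3Δ, will often release Cdc14 before kinetochores split at metaphase I. Your apparently fastest cells may therefore simply be early releasers.

Tag Rec8 in a channel that leaves the dots visible, and call anaphase I at its first abrupt, sustained bulk loss, ignoring the pericentromeric remnant. Confirm that this accompanies poleward separation.

Relate missegregation to two separate intervals: kinetochore reclustering to splitting, and splitting to Rec8 loss. The mutation lengthens the first and shortens the second, so their sum obscures the metaphase duration you want.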